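Can a control be partly treated? Fly researchers silence neurons with a protein, and use its inactive version for comparison. That version can itself weaken larval attraction to pheromone, possibly through indirect toxicity. Without larvae expressing neither, the total deficit is underestimated. Any baseline that has shifted toward the treatment conceals part of the change.

**Exercise**

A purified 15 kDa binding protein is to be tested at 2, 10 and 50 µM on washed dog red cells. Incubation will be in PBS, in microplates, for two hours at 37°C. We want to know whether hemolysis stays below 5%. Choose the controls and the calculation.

**Solution**

A small effect must be measured from a baseline that may not be harmless. Damage peculiar to that baseline gets subtracted from the answer.

PBS alone would resemble the impaired larvae, because washed cells can lyse in it. Protein probably shields them, so a damaging dose could appear acceptable. Unlike the fly remedy, ours requires adding something.

Prepare bovine serum albumin (BSA) in the same PBS at each molarity. Because BSA is over four times heavier, also match by mass. Include buffer-only and full-lysis wells, and calculate 100 × (test − BSA)/(full lysis − BSA) at each dose. Apply the 5% limit to these values, since equality with PBS does not prove the absence of hemolysis.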